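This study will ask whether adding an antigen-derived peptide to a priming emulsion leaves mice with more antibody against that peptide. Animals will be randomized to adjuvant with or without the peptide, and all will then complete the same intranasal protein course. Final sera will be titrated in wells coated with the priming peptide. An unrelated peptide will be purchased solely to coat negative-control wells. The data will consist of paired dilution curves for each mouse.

The choice of analysis depends on where the unrelated peptide is used. Given to mice as a priming injection, at least one such peptide lowers later anti-protein titers about threefold, which can make a neutral test peptide seem effective. In this study it touches only the assay plate, after the blood has been drawn. It cannot alter any animal's response, and the comparison mice already receive adjuvant alone.

We will therefore treat the unrelated-peptide wells as an ordinary measure of nonspecific binding. At each dilution, their signal will be subtracted from that of the priming-peptide wells. One endpoint rule, including the handling of sera below detection, will be fixed beforehand and applied to every mouse.

Log titers will be compared between the two groups, with the mouse as the unit of analysis. We will report the geometric mean ratio and its confidence interval. Conclusions will concern anti-peptide antibody, which can rise while the whole-protein titer stays unchanged. The study will proceed with its two planned groups and the usual negative-control wells.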